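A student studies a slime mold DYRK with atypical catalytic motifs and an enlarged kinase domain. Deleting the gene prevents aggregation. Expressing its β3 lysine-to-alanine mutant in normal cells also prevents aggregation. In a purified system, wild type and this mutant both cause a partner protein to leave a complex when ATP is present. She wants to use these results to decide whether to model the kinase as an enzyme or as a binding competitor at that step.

**Do the results establish a noncatalytic mechanism?**

No. Lysine mutants of divergent DYRKs can retain about half their activity, possibly enough to release the partner. Nobody knows how commonly this happens.

**Doesn't blocked aggregation prove inactivity?**

No. A partly active mutant can be strongly dominant negative, while nearly dead ones may have no effect.

**What should precede modeling?**

She should measure initial phosphorylation rates for equal amounts of wild type and lysine, activation-loop and catalytic-aspartate variants, alongside a mock purification. She should then retest release using a well-folded variant whose activity is near mock.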